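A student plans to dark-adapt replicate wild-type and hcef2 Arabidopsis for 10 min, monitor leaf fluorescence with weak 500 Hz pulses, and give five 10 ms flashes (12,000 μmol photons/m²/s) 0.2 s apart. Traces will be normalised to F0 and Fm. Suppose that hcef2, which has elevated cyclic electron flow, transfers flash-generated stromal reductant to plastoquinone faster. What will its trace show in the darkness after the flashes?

Chlorophyll fluorescence rises when QA, the first quinone acceptor of photosystem II, is reduced. The flashes reduce QA and send electrons through photosystem I into ferredoxin and NADPH. Afterwards, QA reoxidises and fluorescence falls, but stromal electrons returning to plastoquinone push some QA back into its reduced state, because the two are in equilibrium. The weak measuring pulses report this while driving little photochemistry.

Could QA left partly reduced after only 10 min of darkness inflate the mutant's F0? Most QA reoxidises within seconds, and any steady remainder would shift and rescale the normalised trace. It could alter the apparent amplitude somewhat, but would not create a delayed rise or change its timing.

The hcef2 trace should therefore show an initial fall from the flash peak, followed by a faster, more pronounced transient rise or shoulder over the following seconds. Wild type should settle towards F0 with a weaker, slower rise, if any. The mutant's signal will then subside as the stromal reductant runs out and plastoquinol is reoxidised.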